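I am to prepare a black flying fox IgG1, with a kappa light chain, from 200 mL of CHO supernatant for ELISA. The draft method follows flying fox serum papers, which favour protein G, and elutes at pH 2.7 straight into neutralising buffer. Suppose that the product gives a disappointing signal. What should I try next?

Prolonged storage in acid is the obvious suspect, but these fractions will be neutralised as they drip. I am less sure about applying a method for a mixture to one of its members. Bulk behaviour mostly reflects the abundant components, and can hide what the others do. Serum may hold several subclasses, which probably explains its preference, although that is untested. My construct has just one, so I could spend weeks adjusting protein G while overlooking a usable alternative.

Recombinant black flying fox IgG1 does purify on protein A, and its subclass should guide my choice. Protein G preparations can perform slightly worse in ELISA, though the evidence is thin and the cause unknown. I will load fresh supernatant onto protein A, elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise promptly and exchange into PBS. Then I will compare both preparations at equal concentrations, using a secondary antibody tested against this construct.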